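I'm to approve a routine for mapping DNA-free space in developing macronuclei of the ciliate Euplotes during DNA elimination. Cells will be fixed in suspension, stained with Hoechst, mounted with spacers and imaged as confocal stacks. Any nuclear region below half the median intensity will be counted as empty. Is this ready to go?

Squashing would distort the volumes, but the spacers prevent it.

I'm less comfortable with defining absence by one reagent's failure to light something up. Such a rule lumps together places with no target and places where the target stains badly. Here it could overstate the empty volume and erase the very chromatin that is awaiting elimination.

Tetrahymena gives me grounds to wonder. Its heterochromatin bodies look like gaps with DAPI, while an anti-DNA antibody stains them heavily, so they probably concentrate DNA. As the mechanism is unknown, I can't assume that Hoechst escapes it. Nor do I know that Euplotes shares it, so this is only a suspicion.

Before approving, I'll co-stain a batch with an antibody that recognizes double-stranded DNA regardless of sequence, titrate the permeabilization, and include a DNase control. Truly depleted regions should be faint with both labels. If the gaps are antibody-bright, we'll map with the antibody instead, and use FISH for an eliminated repeat to test what they contain.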